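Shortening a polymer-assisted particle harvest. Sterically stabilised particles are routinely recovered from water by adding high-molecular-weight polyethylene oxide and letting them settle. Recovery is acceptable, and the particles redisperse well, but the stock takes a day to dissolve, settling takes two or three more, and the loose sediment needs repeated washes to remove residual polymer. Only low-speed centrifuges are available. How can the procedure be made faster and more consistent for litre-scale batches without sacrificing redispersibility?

I'd switch to PEG of about 20 to 35 kDa and centrifuge the flocs. It dissolves within an hour or so and washes out more easily, although you will need more, because short chains are less effective against a steric coating.

1. Make a 30% w/w stock and dispense it by weight.
2. Screen 1, 2, 4, 6 and 8% final PEG in 10 mL samples at your usual particle concentration. If the particles carry charge, include 10 to 50 mM salt.
3. Stand for 30 minutes, then spin at 1,000 to 3,000 g for 15 minutes with gentle braking. Choose a dose slightly above the lowest that clears the supernatant, and confirm that the original particle size returns on dilution.
4. Scale up at the same temperature and composition, allowing longer spins for deeper bottles.
5. Drain thoroughly and redisperse in water. A compact pellet carries over much less polymer.

If the coating is grafted PEG, also try 8 kDa, which can give rapid bulk settling. It may take 40 to 50 times the threshold mass concentration of 100 kDa, leaving more to wash out. This varies with the coating, so screen 4 to 15%.

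Washing removes the attraction, so the particles may no longer pellet. If residual polymer matters, finish by diafiltration through a membrane of around 300 kDa, provided it retains the particles.

If the shorter PEG fails, try 100 kDa at 0.5 to 2%, or keep your present grade and simply add the spin. Wetting that powder with a little ethanol first prevents the lumps that slow dissolution.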